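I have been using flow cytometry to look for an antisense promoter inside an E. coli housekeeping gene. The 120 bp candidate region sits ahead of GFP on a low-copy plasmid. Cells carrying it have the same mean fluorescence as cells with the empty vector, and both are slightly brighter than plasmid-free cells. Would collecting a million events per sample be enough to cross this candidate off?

More events will only sharpen a comparison with an unsuitable baseline. Your insert may reduce the vector's background while adding weak transcription of its own, leaving fluorescence unchanged.

Rebuild the same plasmid with every candidate sigma-70 promoter in the insert disabled by an A-to-T change at position −11 of its −10 element. Run independent cultures of both versions together, and subtract the mutant's mean fluorescence from the original's. A consistent loss on mutation indicates promoter activity, even if the original matches the empty vector. Until you have that comparison, keep the candidate listed as unresolved.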